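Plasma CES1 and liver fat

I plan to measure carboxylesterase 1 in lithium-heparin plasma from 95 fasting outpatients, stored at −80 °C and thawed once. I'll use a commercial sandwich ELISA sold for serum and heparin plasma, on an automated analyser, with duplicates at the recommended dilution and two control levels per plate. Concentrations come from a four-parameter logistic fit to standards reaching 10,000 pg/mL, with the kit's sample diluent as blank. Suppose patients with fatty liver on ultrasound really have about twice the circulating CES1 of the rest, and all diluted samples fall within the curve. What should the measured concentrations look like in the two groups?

A CES1 molecule released from a hepatocyte circulates in plasma, then waits in a heparin tube until the cells are spun off. Human plasma normally contains little CES1, and although monocytes carry some, ordinary prompt separation gives them little opportunity to release it. The molecule is then frozen at −80 °C and thawed once. It is a compact, folded glycoprotein that needs only to retain its epitopes, since catalytic activity is not measured. Losses should be small and similar in both groups.

In the well, it meets the capture antibody amid diluted albumin, lipoproteins and heparin, whereas the standard meets it in diluent. Those neighbours could alter binding. However, the kit is intended for this matrix, the recommended dilution weakens interference, and washing removes most plasma components before the signal develops. A shared recovery of, say, 80% would lower both groups' values while preserving their ratio. Erasing a twofold difference would require recovery in fatty liver samples to be half that in the others. Those patients may have higher triglycerides, but fasting, diluted samples are very unlikely to behave so differently. Heterophile antibodies might distort an occasional result, but hardly a whole group.

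The measured concentrations, corrected for dilution, should therefore be about twice as high in the fatty liver group, with individual values probably right-skewed and overlapping between groups. Since every sample falls within the curve, saturation should not compress the difference. Absolute values will depend on the kit's calibrator, but the comparison should hold as planned.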